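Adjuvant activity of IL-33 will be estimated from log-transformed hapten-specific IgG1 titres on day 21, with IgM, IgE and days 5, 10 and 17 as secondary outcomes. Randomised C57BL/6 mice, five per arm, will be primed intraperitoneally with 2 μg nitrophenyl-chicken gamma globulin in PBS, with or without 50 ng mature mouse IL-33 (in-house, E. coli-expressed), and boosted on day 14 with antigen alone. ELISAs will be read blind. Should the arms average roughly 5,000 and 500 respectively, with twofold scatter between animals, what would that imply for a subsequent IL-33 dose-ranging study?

The ELISA reports IgG1 bound to hapten, so it tells me that priming improved, but not which ingredient improved it. If the IL-33 were inactive, could something else in an E. coli preparation give a tenfold rise?

Endotoxin is the obvious candidate, so I need its likely dose. At 1 endotoxin unit per microgram, 50 ng of protein carries roughly 5 pg of lipopolysaccharide. Even a poor preparation at 100 units per microgram carries only about 0.5 ng. Adjuvant doses in mice are typically hundreds of nanograms to micrograms, so contamination would have to be gross to explain this result. Anything in the antigen is shared by both arms. With inactive IL-33, I would expect both to sit near 500.

Could the titre reflect something other than hapten antibody? IL-33 will be long gone by day 21, and coating with nitrophenyl on an unrelated carrier excludes anti-carrier antibodies. Nonspecific immunoglobulin is unlikely to produce such a shift at these dilutions.

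Taking twofold scatter as a standard deviation of 0.3 log units, the one-log difference is about five standard errors, with a rough 95% interval of fourfold to 27-fold. I would read that as real adjuvant activity and proceed to dose-ranging, keeping the schedule and day 21 IgG1 endpoint. One dose cannot locate the plateau, so I would bracket it with 0, 5, 15, 50, 150 and 500 ng, measuring the batch's endotoxin before escalating. Five mice per arm should resolve roughly fourfold differences, while twofold steps would need about 16.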